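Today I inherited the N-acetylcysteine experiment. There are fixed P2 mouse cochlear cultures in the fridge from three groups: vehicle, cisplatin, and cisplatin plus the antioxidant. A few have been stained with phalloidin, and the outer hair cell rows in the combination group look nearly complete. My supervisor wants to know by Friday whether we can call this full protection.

Tidy rows will not settle this for me. Cisplatin can leave bundles standing without their cell bodies, and even a few percent of these could make partial protection look complete. I cannot predict their frequency with the antioxidant present, so I need to look underneath.

I will co-stain all three groups for myosin VIIa, take stacks at matched positions and inspect each plane. Only bundles attached to their own bodies will count as intact. Then I will express each group's mean intact count as a percentage of the vehicle mean.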